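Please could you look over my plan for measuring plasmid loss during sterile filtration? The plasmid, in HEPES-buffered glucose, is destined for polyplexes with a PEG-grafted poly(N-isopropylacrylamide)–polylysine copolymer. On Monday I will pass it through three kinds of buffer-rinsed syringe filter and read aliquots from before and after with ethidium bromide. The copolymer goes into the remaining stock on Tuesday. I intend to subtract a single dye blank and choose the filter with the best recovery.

An ethidium reading is the signal from DNA-bound dye plus a background, and a blank works when it shares that background. Your type of copolymer, with 10 or 20 lysines, can lower the dye's fluorescence by roughly a quarter without DNA. In wells containing it, a dye-only blank may therefore take away too much, and you would check polymer-plus-dye wells at each concentration.

Here, though, you finish reading on Monday and add the copolymer on Tuesday. It never enters a measured well, so your usual subtraction is right. Proceed as follows.

1. Mix the plasmid stock and set aside an unfiltered portion. Pass equal volumes through the rinsed filters, using three separate units of each kind, and record the volumes collected.

2. Dilute some unfiltered stock in HEPES-buffered glucose to make a standard series. Use it to confirm that your samples fall where fluorescence is proportional to DNA concentration, and dilute them all equally if they do not.

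3. Combine 20 µL of each sample or standard with 80 µL of 400 ng/mL ethidium bromide. For the blank, use 20 µL of the same buffer, in replicate wells.

4. Incubate all wells for the same time and read them on one plate at one gain setting.

5. Calculate concentration recovery as 100 × (filtered − blank)/(unfiltered − blank).

6. Multiply by the volume collected over the volume loaded to get total recovery, since a filter can hold back liquid as well as adsorb DNA.

7. Average the results for each filter type and compare the differences with the scatter between units.

There is no reason to spend copolymer on extra blanks for this plate. Use the single dye blank as planned, and take the filter with the highest reproducible total recovery.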